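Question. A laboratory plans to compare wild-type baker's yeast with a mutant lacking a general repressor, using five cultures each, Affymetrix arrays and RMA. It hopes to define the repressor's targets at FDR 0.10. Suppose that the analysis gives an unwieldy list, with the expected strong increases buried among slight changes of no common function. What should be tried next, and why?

Model answer. Removing a repressor produces an asymmetric response. Where a calibration assumes that samples have the same overall composition, asymmetry probably turns into systematic error in the unaffected measurements. Replication does not average away an error that all the replicates share.

In the mutant, released targets overtake unaffected genes, whose normalized values may then slip. Those with low variance reach significance, exaggerating the repressor's reach.

The next step is to look for intensity-dependent skew, which can survive RMA and account for most of such a list. Plot the difference in mean log2 expression against the average. A tilted or arched cloud, with hits following its contour, points to artifact.

To correct it, exclude controls and rank the N rows within each array. The usual set of 5,000 would keep most of yeast's roughly 6,000 genes, so try a smaller size K, perhaps 2,000, counting only baker's yeast probe sets and checking that results are stable at nearby sizes. Remove the (N − K)/4 rows with the highest rank variance across all ten arrays, and re-rank, for four rounds altogether. Using only these K genes, fit a lowess curve (span 0.25) to each array's M-versus-A plot against the gene means, trimmed 25% per end. Subtract the curve from all values, confirm flatness and retest, regarding lost hits as suspect rather than disproved.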